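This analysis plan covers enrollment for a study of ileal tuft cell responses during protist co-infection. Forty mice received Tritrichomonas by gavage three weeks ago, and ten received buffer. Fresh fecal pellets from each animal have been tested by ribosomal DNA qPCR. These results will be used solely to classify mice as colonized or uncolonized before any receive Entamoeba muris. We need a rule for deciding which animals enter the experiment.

Enrollment will rely on the fecal results. Cecal measurements become necessary when burden is used to explain differing tuft responses, because pellets can conceal a decline in the cecum. This screen asks only whether colonization occurred, which feces answer adequately in a living mouse.

A sample will count as positive if replicate wells amplify above the assay's detection limit and extraction blanks remain negative. Ambiguous or negative inoculated animals will be retested with a fresh pellet. Confirmed carriers will be randomized by cage within sex, and buffer controls must test negative.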